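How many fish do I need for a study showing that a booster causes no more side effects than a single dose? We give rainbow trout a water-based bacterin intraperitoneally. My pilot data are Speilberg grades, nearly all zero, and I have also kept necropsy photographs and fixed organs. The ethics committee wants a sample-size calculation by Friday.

Best answer: Most people would feed those grades into a power calculator, but that sizes a study of adhesions alone. Speilberg counts pigment only at grades 5–6, and bacterin often pigments trout without adhesions.

First rescore your photographs for pigmentation and adhesions independently (0 none, 1 single, 2 moderate, 3 extensive), checking the injection-site fat. Look for distension and fluid too, and compare vaccinated and control sections for fibrin using martius scarlet blue, since the scores miss both. Existing frequency estimates are rough, so calculate from your own, setting an acceptable increase for each endpoint.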